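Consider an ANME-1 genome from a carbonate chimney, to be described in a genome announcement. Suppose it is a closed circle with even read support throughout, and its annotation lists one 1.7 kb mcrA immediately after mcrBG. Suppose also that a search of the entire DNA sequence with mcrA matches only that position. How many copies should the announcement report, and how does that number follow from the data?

Start by asking whether any sequence has escaped the search. A gene reaches an annotation table through a chain of steps: its DNA is read, assembled, assigned to the genome and recognized as a gene. For a correctly assembled sequence from one organism, it follows that

true copies = annotated copies + unannotated copies in the assembly + copies wholly outside the assembly.

In draft genomes, either of the last two terms can exceed zero. Several ANME-1 drafts list only a truncated mcrA between integrases, while another fragment lies unannotated between mcrBG and a contig end. That layout calls for searching the raw DNA and aligning the pieces before counting.

Now evaluate the terms for the chimney genome. The first is one, a full-length gene beside its usual partners. The second is zero, since the search covered the DNA itself, regardless of gene calls. The third is zero, since the circle is closed and evenly supported by reads, leaving no gap to hold another copy.

The sum is 1 + 0 + 0. Report one mcrA copy, within the mcrBGA operon.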